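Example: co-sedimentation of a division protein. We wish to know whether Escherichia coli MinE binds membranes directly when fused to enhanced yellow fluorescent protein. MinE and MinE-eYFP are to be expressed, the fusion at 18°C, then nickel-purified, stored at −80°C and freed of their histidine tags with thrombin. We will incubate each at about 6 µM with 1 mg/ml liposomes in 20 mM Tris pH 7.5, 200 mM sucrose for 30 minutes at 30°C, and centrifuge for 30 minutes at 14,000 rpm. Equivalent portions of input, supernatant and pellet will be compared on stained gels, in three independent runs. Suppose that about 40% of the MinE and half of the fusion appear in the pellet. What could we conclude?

The spin collects anything large and dense enough, so I need to ask what besides liposomes could carry protein down. As written, every tube contains lipid, and nothing separates binding from aggregation.

I start with the label. MinE is a small dimer with an amphipathic membrane anchor and an aggregation-prone segment that is normally tucked away. Attaching a bulky eYFP, which can itself dimerise weakly, may disturb that packing and link dimers together. Expression at 18°C helps folding but does not guarantee later solubility. Freezing and thawing can seed aggregates, and thrombin cleavage removes a tag next to sticky sequence if it sits at the N-terminus. The protein then spends half an hour at 30°C in almost salt-free buffer, with no clearing spin mentioned. Sucrose stabilises proteins somewhat, but at 200 mM it will not stop aggregates sedimenting.

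Could that be large enough to matter? Half of 6 µM is 3 µM, far more than trapped supernatant or ordinary tube adsorption should supply, but quite achievable for a poorly soluble fusion. The apparent difference between the proteins is only ten percentage points. If even a fifth of the fusion pelleted by itself, its lipid-dependent share would fall to about 30%, reversing the ranking. Untagged MinE cannot control for this, because the fusion may differ precisely in solubility, and repeat runs would reproduce the artefact.

I could conclude only that half of the fusion sediments under these conditions. The MinE result fits its known affinity for anionic membranes, but I could not say that the fusion binds as well, or at all, and I suspect that a substantial part of its pellet is aggregate. I would pre-spin both proteins after thawing and cleavage, run each identically without liposomes, and count only the lipid-dependent increase. If that background is high, I would use flotation, in which bound protein rises with the liposomes and aggregates stay below.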